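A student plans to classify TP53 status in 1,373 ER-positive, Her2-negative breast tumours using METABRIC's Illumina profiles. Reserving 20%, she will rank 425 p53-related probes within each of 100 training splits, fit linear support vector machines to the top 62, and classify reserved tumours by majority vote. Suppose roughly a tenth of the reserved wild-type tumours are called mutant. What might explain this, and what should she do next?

The signal begins in a piece of tumour whose DNA supplies the label. Sequencing can miss a mutation in a sample with low cellularity, or overlook a deletion, so a few apparent wild-types may really be TP53-deficient. The RNA reports downstream activity, which can also change through MDM2 or MDM4 gain. Extraction mixes in stromal and immune transcripts, and probe ranking then favours whatever separates the classes, probably including proliferation.

Hybridisation could add platform or batch quirks that reserved tumours would share. To create the group, however, these would have to track TP53 status during training and outweigh a strong biological signal across 62 probes. Fixed probe quirks affect both classes, and mutants and wild-types come from the same collection, so this is an unlikely main explanation. Ranking within training splits also keeps the reserved tumours out of selection.

Voting finally discards the degree of resemblance. A tenth is roughly twenty tumours, some probably borderline, so the exact fraction depends on the threshold.

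The likeliest explanation is real mutant-like expression in wild-type tumours, enriched for proliferative, luminal B cancers, some with reduced p53 activity. She should inspect vote margins and mutant sensitivity, review TP53 reads and copy number, and examine MDM2, MDM4 and direct p53 targets such as CDKN1A. She should then compare survival with other wild-types, allowing for grade and proliferation, before claiming anything specific to p53. A batch check and replication in TCGA RNA-seq are sensible confirmation, and the pattern will probably recur.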